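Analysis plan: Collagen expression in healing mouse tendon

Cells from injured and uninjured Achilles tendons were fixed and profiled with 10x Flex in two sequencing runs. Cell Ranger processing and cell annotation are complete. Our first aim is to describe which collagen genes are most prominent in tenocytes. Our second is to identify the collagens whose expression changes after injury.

The usual approach ranks genes by summed probe counts, which confounds expression with how many probes work. Probes for one gene can differ over a hundredfold, so even an abundant collagen may depend on just one.

We will therefore begin with the raw probe-by-barcode matrix, keeping called cells and pooling both conditions. Each probe's mean, zeros included, will be divided by the largest mean for its gene. Probes scoring below 0.2 will be removed through a single list shared by both runs. For each cell, we will average the remaining probes per gene and then normalize.

Because the threshold is heuristic, we will plot the ratios, report retention, and repeat at 0.1 and 0.3. Barely detected genes will be flagged as unreliable. We will verify that dominant collagen probes label the expected cells and that removed probes do not mark a rare population.

The first aim will be reported with both averages and default sums, since averaging is not established as more accurate and neither measures absolute abundance. The second will use integer sums, because constant probe efficiency largely cancels within a gene.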